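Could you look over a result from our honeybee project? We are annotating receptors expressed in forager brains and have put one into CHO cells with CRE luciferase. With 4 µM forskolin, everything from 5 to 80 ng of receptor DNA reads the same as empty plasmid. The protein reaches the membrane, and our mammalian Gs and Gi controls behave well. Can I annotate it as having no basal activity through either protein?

Readings like yours arise when a receptor does little to cyclase, but also when it stimulates through Gs and inhibits through Gi about equally. Your controls each push one way, so they cannot distinguish these cases. For now, write "no net change at 4 µM forskolin."

Run a forskolin curve in your CHO cells, since the balance depends on the host line. Then repeat the DNA series with none, a submaximal amount and a high amount, perhaps 50 µM. Divide each reading by that of identically treated empty-plasmid cells carrying equal total DNA. Gs shows best at the bottom of this range and Gi at the top.

Next, disable each side even if the curves stay level. At submaximal forskolin, a dose-dependent climb above vector after pertussis toxin points to Gs. Suppression that appears in Gαs/olf knockout cells, compared with their parent line, points to Gi. Carry your controls through both tests, because knockout can greatly weaken the forskolin response.

Confirm any coupling by G-protein dissociation BRET. Your annotation should specify mammalian cells, since bee neurons may behave differently.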